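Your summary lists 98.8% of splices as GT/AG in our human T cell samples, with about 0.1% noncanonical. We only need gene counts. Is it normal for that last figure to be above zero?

Yes, that's normal, and you can go ahead with your gene counts. About 98.8% GT/AG with 0.1% noncanonical is typical of good human RNA-seq. Most of the remainder should be GC/AG, with a little AT/AC, both of which are real splice site types.

The noncanonical figure is essentially never zero. Across millions of reads, a few are split incorrectly because of sequencing errors, repeats or differences from the reference, and reverse transcription occasionally skips a stretch of template. A handful are real unusual junctions. In T cells, rearranged receptor genes can contribute a few too, because the aligner can mistake the DNA rearrangement for an intron.

None of this will meaningfully affect gene-level results, so there's no need to filter or realign. The more useful checks are that unique mapping is around 80% or better, that the proportion of reads assigned to genes is similar across samples, and that replicates group sensibly on a PCA plot. Make sure the strandedness setting in your counting tool matches the library, since getting it backwards loses most of your counts. Then take the raw counts into DESeq2 or edgeR.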